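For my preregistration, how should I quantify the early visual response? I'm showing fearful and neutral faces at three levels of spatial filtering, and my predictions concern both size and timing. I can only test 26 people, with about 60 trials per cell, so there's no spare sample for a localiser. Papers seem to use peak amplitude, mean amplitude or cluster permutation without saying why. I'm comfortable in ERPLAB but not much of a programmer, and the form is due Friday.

I'd preregister mean amplitude for size and 50% fractional area latency for timing, both available in ERPLAB's Measurement Tool. Peaks are more sensitive to noise, and cluster permutation suits unknown effects but cannot establish onset times.

- Use PO7 and PO8 for the P1, since small, central high-pass faces can turn O1, Oz and O2 negative. This varies between setups, so preregister plotting each condition and keeping only sites with a positive peak in all six. If your predictions include the N170, use P7, P8, PO7 and PO8.
- Centre a 40 ms amplitude window on the grand average peak, searching 60 to 140 ms (140 to 200 for N170). This collapsed localiser needs no extra participants, but can hide a reversal.
- Filtering can shift latency either way, so I'd centre windows separately for each filter level, collapsing across emotion.
- For latency, use positive area from 70 to 150 ms (negative, 130 to 220 for N170). Widen search and latency windows for all conditions if any peak nears an edge.

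Specify a 2 by 3 repeated measures ANOVA per measure, with Holm correction.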